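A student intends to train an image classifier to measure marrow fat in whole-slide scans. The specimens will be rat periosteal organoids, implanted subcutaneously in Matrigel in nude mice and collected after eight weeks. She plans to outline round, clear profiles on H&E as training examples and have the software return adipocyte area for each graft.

**What would most people try first, and why does it fall short?**
They would train on shape. However, these grafts contain fat-like vacuoles negative for perilipin and Oil Red O, which the classifier would learn as fat.

**Are those vacuoles gel?**
Probably, but this is unproven, and the stains might miss lipid.

**How should she obtain her labels?**
She should reserve fixed tissue before embedding, avoid lipid solvents, and run both stains on adjacent frozen sections beside identically processed fatty marrow. She should label vacuoles with perilipin rims and lipid as adipocytes, and measure from those stains.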